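Tails just three amino acids long fasten the cap onto the proteasome, yeast's protein shredder. Clip the last residue from the tail of the subunit Rpt2, and the complex still withstands a destabilizing challenge, possibly because the stump holds on. Only removing all three reveals that tail's contribution.

Elsewhere in yeast, a potent enzyme can stunt growth with its gene switched off, while its disabled mutant does so when switched on. Probably the switch leaks and the mutant still works a little. In both cases, something counted as zero seems to keep acting.

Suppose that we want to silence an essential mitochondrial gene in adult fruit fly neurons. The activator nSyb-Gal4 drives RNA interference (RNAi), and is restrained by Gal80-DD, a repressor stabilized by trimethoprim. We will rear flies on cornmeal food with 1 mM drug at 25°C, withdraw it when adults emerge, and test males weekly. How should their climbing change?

This plan also trusts an unmeasured off state, and a remnant of activity can do plenty when its target is sensitive. The restrained activator corresponds to the clipped tail or the sugar-controlled yeast switch, and developing neurons supply the sensitivity. Expect flies that may climb badly from the start, with developmental damage passing for swift adult degeneration.

At 25°C, trimethoprim-stabilized Gal80-DD only partly represses this driver. Outright removal, as with the tail, won't do, because the driver is needed later. What helps in these flies is cold. Rear them on 1 mM trimethoprim at 18°C through pupation, then move new adults to plain food at 25°C. Since normal emergence and a dark reporter can both conceal leak, check that day-1 climbing matches controls, and examine larval neurons for the knockdown's own mitochondrial defects.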